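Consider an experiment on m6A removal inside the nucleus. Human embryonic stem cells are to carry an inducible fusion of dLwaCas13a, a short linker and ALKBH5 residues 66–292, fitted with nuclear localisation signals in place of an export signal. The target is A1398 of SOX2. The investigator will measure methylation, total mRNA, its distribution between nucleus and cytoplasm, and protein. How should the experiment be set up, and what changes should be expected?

The first decision is where the guide binds. Because ALKBH5 prefers single-stranded RNA, it seems sensible to put the guide beside the site and leave the adenosine unpaired. With this fusion, that choice can give no editing, whereas a guide covering the adenosine lowers its methylation. Even a 3-nt gap can fail, although the evidence for so sharp a boundary is thin. The reason is unsettled. The isolated domain may have too little grip on RNA, or the flanking guides may bind poorly.

Begin by numbering the methylated adenosine 0. A reasonable first spacer is 28 nt long and complementary to positions −14 to +13. Since the best position within the spacer has not been established, make a second that also covers the base, for example against −10 to +17.

Next, prepare three controls: uninduced cells, cells with a non-targeting guide, and cells with each chosen guide and the inactive H204A fusion. Covering the base does not itself remove the methyl group. Catalysis is required, so any change matched by H204A should not be attributed to demethylation.

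Induce with doxycycline for 48 hours, extract RNA and run SELECT, an elongation and ligation qPCR assay. Divide the amount of product by SOX2 transcript abundance, then compare that ratio with the controls. A higher ratio means less methylation. Its percentage increase is not the fraction of m6A removed, and removal should not be assumed complete.

Finally, measure the consequences with the better guide. Nuclear and cytoplasmic editors can demethylate the same site while only the cytoplasmic one raises the mRNA's abundance. The nuclear version can instead shift the mRNA towards the nucleus and lower protein levels. Unchanged total mRNA is therefore no sign that the guide failed.

Use a covering guide and judge it by methylation at the site. If the question turns to YTHDF2-mediated decay, switch to the cytoplasmic editor.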